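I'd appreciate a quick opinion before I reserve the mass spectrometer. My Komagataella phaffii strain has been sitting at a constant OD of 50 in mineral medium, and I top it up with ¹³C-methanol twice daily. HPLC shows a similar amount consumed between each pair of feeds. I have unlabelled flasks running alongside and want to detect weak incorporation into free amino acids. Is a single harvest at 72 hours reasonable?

Yes, keep your 72-hour harvest. Long incubations become a problem when resting yeast have only formate for energy. They probably starve, allowing unlabelled biomass carbon to dilute their free metabolites, which makes about one day the better choice.

Your cells are steadily consuming methanol, which yields up to twice as much NADH and can keep label rising for three days without growth. Continue feeding, then quench and extract as usual. Subtract each labelled sample's M+0 fraction from the control value, and accept differences larger than both your measurement error and the variation between replicates.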